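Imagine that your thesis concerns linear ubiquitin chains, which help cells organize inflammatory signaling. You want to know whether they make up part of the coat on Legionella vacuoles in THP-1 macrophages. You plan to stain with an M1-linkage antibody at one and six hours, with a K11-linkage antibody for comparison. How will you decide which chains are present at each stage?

You might take an absent ring to mean an absent chain. But would you have seen a ring if it were there? With the broader antibody FK1, people generally can in intact U937 cells, yet one lab says its cytosol was too bright. Since even that result depends on the lab, your different cells and antibodies deserve their own test.

So set up one-hour infections with wild type and dotA, the translocation-defective negative control. Stain them intact, include FK1, and give one coverslip only secondary. For each linkage antibody, add a sample with structures known to carry its chain. Keep settings matched within each stain, and avoid saturation.

Now read your controls. Signal from the secondary alone means fixing blocking or imaging. Darkness everywhere means checking antibody, permeabilization and infection. If the primary's background buries your positive, you could try vacuoles from a postnuclear supernatant, preparing both infections alike.

Write "no linear chains detected" in your thesis only when FK1 separates the strains and your M1 positive control is plainly visible.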